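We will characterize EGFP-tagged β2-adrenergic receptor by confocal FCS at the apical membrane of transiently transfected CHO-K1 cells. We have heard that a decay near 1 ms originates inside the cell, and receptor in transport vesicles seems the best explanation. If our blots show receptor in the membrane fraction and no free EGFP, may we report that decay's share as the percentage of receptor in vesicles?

We will not report that percentage. The millisecond decay does arise from intracellular diffusion, and vesicles are a plausible carrier, but clean blots leave soluble fluorescent material possible. Nor is the share an established measure of any receptor pool.

We will fit the sum of slow 2D and fast 3D diffusion, multiplied by microsecond photophysics. In a few cells, we will verify that doubling the pinhole at unchanged power prolongs the fast time, unlike blinking, and that focusing inward increases its share. We will then report "amplitude fraction of fast intracellular diffusion".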